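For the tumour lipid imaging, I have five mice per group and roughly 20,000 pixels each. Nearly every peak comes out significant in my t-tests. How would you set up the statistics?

Use the mouse as the unit of analysis, giving five values per group for each peak. Pixels from one tumour aren't independent, so treating them as replicates makes trivial differences significant.

1. Define comparable regions from histology, ideally blinded. Separate viable tumour from necrosis and stroma.
2. Remove matrix peaks, isotopes and rarely detected features without reference to group. Normalise by total ion current or an internal standard, checking that total signal doesn't differ systematically between groups.
3. Average each peak per region per mouse, combining replicate sections, then log2 transform.
4. Run a PCA on those ten profiles to look for outliers and slide or day effects.
5. Compare groups with limma, whose moderated t-test stabilises variance estimates in small studies. Include batch if needed. Welch's t-test is a reasonable simpler option.
6. Apply Benjamini-Hochberg correction at 5%, and report fold changes and confidence intervals, plotting every mouse.

If you want to compare several regions within each tumour, use a mixed model on the region means, with mouse as a random effect.

Expect far fewer hits, because five per group detects only large effects. If none survive, treat the strongest as candidates for LC-MS validation, ideally in new animals. Put both groups on each slide in future, since statistics cannot separate group from batch when they coincide.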